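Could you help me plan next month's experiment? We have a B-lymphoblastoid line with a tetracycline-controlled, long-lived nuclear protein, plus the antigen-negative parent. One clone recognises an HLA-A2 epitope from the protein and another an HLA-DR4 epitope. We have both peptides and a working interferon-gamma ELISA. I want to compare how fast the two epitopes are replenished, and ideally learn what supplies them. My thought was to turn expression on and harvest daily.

Turn expression on well beforehand and let recognition plateau, which may take over a week. Your proposed series would include the slow build-up of protein and could make DR4 replenishment look days slower than it is. Instead, erase both epitopes and time their return.

1. Wash in PBS and resuspend gently in 0.131 M citric acid with 0.066 M Na2HPO4, pH 3.1. **Leave the cells on ice for the full 20 minutes.** Class II has a reputation for resisting washes of one to three minutes, but this exposure can remove recognition of both classes. DR4 therefore cannot be your acid-resistant control.
2. Add excess complete medium to neutralise, and wash several times.
3. Take a time-zero aliquot. Reculture the remainder beside unstripped cells, maintaining expression. Harvest both at, say, 4, 8, 12 and 24 hours, then daily for several days.
4. Fix each harvest promptly in 1% paraformaldehyde for 10 minutes, quench in 0.2 M glycine for 10 minutes and wash. Live targets would keep recovering overnight.
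5. Begin with 100,000 targets and 2,000 T cells per well, and read interferon-gamma at 18 hours. Titrate each peptide to establish that you are below saturation.
6. For each clone and time, calculate (stripped − parent)/(unstripped − parent). If time zero is not close to zero, adjust the acid exposure before going further.
7. Measure viability after treatment and during reculture. Show also that stripped cells pulsed with peptide still stimulate.
8. To find the supply, shut expression off and strip one batch immediately and another 48 hours later. Expect transient class I recovery in the first, probably from leftover messenger RNA and internal complexes. In the second, expect little class I but substantial class II recovery if the protein persists.

Support is limited to a handful of epitopes, and the survival evidence is partly preliminary, so keep those checks. Report the outcome as recognition, since physical peptide removal is not measured.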